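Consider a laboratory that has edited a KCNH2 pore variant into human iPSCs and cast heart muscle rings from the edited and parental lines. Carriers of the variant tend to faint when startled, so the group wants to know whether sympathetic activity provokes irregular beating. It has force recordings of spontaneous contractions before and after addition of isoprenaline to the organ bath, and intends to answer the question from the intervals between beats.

These rings contain no neurons, although KCNH2 also acts in sympathetic neurons and its variants can make them hyperactive. A bath agonist bypasses that excitability, along with local release and co-transmitters. Isoprenaline can even make mutant tissue beat more regularly when activating its nerves would provoke irregularity. The test therefore needs variant-carrying neurons, and takes about twelve weeks.

1. Embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate.
2. On days 0–5, supply 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT. Add 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28). Confirm PHOX2B, TH and DBH expression.
3. Place each day-40 organoid between the arms of a four-week ring (80% cardiomyocytes, 20% fibroblasts). Culture for six weeks in equal parts neural and cardiac media.
4. Prepare all-control, all-mutant and control-muscle/mutant-neuron tissues, the last to isolate the neuronal contribution. Cast extras, since roughly a third may not respond, and report nonresponders.
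5. Titrate calcium to half-maximal contraction and record a baseline. Add 100 nM atropine to block input from the organoid's cholinergic neurons, then 30 µM nicotine.
6. **Analyze the first 30 seconds**, because the response can fade. Compare the standard deviation of interbeat intervals with baseline and across genotypes, distinguishing extra beats from smooth acceleration. Coupled controls should accelerate, and propranolol should reverse this.
7. Separately test 1 µM isoprenaline, 1 µM propranolol pretreatment, and 50 µM mexiletine before repeat nicotine. Neuronally triggered irregularity can resist propranolol. Mexiletine can suppress it, but acts on both cell types and exceeds clinical levels here.
8. Check for direct nicotine effects in neuron-free mutant rings, for desensitization by repeating nicotine without mexiletine, and for afterdepolarizations by recording voltage.

Evidence is limited to very few variants in one background, so these controls matter for every new variant.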